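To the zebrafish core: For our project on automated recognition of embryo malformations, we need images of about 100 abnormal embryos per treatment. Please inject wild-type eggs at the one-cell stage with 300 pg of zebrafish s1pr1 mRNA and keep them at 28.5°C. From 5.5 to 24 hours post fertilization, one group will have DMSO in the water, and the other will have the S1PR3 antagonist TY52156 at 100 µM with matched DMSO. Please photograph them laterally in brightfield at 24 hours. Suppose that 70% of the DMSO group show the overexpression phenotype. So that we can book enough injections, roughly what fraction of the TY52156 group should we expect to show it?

The tempting calculation is that an S1PR3 antagonist should leave an S1pr1 phenotype alone, so both groups would come out at 70%. But that label describes mammalian receptors exposed to roughly submicromolar to low micromolar concentrations. For it to carry over, I need the fish receptors to discriminate between ligands in the same way, and the exposure to stay within the selective range.

Neither is assured. S1P receptor subtypes have similar binding pockets, and the few residues that distinguish the human proteins need not confer the same preference in zebrafish. Meanwhile, 100 µM is around a thousand times the compound's binding constant at its intended target. Poor solubility, the chorion and partitioning into yolk could reduce the free concentration, but a lipophilic molecule has more than eighteen hours to get in. Inhibition of the overexpressed S1pr1 is therefore a substantial risk, and it would remove the very phenotype being collected.

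Could treatment start too late to matter? The mRNA will be translated well before 5.5 hours, but gastrulation and the later movements that shape the embryo are still ahead, so blocking the receptor then could rescue much of the defect. Matched DMSO takes care of the solvent, and lateral images should reveal gross malformations equally well in both groups. The drug might also kill or deform embryos independently, though such deformities would not count as the overexpression phenotype.

At 70%, about 145 scorable embryos yield 100 examples. Substantial but incomplete rescue, leaving 20% affected, would require 500 before allowing for losses.

I would plan on roughly 20% showing the phenotype in TY52156, and book about 650 injections for that group and 200 for DMSO. Suppression through S1pr1 blockade is an unproven risk that I consider more likely than not, and the percentage is only a rough estimate. Dead and nonspecifically deformed embryos should be scored separately.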